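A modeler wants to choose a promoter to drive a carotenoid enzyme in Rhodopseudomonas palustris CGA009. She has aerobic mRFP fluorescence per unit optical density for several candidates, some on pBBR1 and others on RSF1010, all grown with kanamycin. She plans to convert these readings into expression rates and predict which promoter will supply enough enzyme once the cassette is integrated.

Her prediction requires output per gene copy. Approximately, background-corrected signal is S = kN(p + r), where N is plasmids per chromosome, p is promoter activity, r is read-through from the marker, and k converts expression to signal. Treating S as p assumes constant N and negligible r.

Growth under selection cannot guarantee constant N. In CGA009, kanamycin equals gentamicin for pBBR1-mRFP, but N can fall below one when the origin becomes RSF1010 or the cargo becomes lacZ. Her RSF1010 promoters could therefore look severalfold too weak.

Total DNA contains one marker per plasmid and one dxs per chromosome, so N = marker copies/dxs copies. She should measure this for each exact construct by mid-exponential qPCR, with standard curves of 90–110% efficiency.

To keep N adequate, she should default to gentamicin at 300 µg/mL, confirming rapid wild-type arrest and no recovery over ten days on drug-free plates. A terminator or reversed marker reduces r. Remeasured S/N then approximates relative promoter activity. Supporting evidence is limited, so she should verify expression in the final integrant.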